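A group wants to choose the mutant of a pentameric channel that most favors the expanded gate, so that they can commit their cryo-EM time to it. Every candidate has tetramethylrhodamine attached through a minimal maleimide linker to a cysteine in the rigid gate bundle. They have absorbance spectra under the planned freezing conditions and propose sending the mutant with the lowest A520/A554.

Dimer absorbance at 520 nm scales roughly as P(contact) × P(alignment given contact). Expansion lowers the first factor but can raise the second, so the lowest ratio might select the tightest gate. This mechanism is unproven, so calibrate the ratio with known states.

Energy transfer between identical dyes needs no stacking, scales as (R0/R)^6 with R0 near 44 Å, and depolarizes emission. Expansion therefore raises anisotropy, r.

Measure Δr = r(sparse) − r(heavy) at matched loadings of 0.05 and 0.5 dye per subunit. Choose the smallest Δr, after confirming that sparse anisotropies agree and all lifetimes match.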